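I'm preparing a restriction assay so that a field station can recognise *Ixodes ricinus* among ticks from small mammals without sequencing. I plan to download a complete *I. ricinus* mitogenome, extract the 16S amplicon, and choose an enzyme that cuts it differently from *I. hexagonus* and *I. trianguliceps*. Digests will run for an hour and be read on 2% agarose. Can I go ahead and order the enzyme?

Although you won't be running searches, one deposited sequence will decide what your target looks like. A test built on a single exemplar detects whatever that exemplar really is, and once the sequence has been reduced to a band pattern, users have little chance of spotting a mistaken name.

If your download carries another tick's 16S, the station could score that tick as *I. ricinus* and reject the real thing. Your comparison also omits *I. acuminatus*, another parasite of small mammals, so nothing at the design stage would reveal a confusion with it.

That very confusion is on file: the 16S of JN248424.2, a complete mitogenome under the name *I. ricinus*, is a perfect match for *I. acuminatus*. Hold the order until you have several independently identified sequences for every species that the station might meet, sequencing vouchers if necessary. Make a bootstrapped tree of the exact amplicon, and drop records that group with the wrong species or far from their own until they are verified. Choose a cutting pattern shared by the remaining *I. ricinus* and absent from the others, then try it on separate ticks identified by morphology and COI.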